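An ion-conductance microscopist would naturally assume that averaging scans at opposite voltages cancels the influence of surface charge. However, the hovering probe approaches closer to strong charge of either sign. Highly charged supports still read low, exaggerating the thickness of neutral coatings.

Brain imagers can likewise credit anatomy when smoothing within tissue boundaries outscores ordinary smoothing. But the bounded method also averages less, which some scores favour in itself. Both measurements contain an unacknowledged ingredient.

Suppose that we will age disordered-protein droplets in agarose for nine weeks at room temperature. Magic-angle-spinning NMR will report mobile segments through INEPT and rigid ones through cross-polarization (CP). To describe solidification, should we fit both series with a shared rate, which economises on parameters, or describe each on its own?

A shared rate treats intensity as a head count, which overcounts whenever something else strengthens each member's contribution. Tumbling speed enters INEPT as charge enters height, or averaging enters accuracy. Faster chains would pass for more chains, and solidification would be understated.

Choose separate descriptions. Solid can appear within hours, while INEPT may dip slightly and then rise and sharpen for weeks, even beyond the CP plateau. Faster tumbling of the remaining liquid is the probable cause. Since laboratories report mixed results, check your own preparation. Record both spectra from the moment of packing, compare linewidths, and measure proton and carbon transverse relaxation. Correct INEPT areas for relaxation during transfer before interpreting them as amounts.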